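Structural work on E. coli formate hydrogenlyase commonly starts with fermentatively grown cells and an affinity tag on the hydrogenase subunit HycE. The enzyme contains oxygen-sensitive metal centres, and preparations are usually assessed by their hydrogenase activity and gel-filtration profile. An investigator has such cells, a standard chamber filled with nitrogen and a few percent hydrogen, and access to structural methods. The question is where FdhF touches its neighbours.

Carry out everything from cell breakage to crosslinking or grid freezing in air. The reason follows from how affinity purification selects molecules.

The resin holds HycE, so FdhF is recovered only while it stays attached. In a simple model where released FdhF is washed away, the occupancy after time t is

q = q₀ × exp(−kt),

where q₀ is the starting occupancy and k is the effective rate of loss. Interface information comes only from the fraction q. Hydrogenase assays and peak symmetry do not require that fraction, so both can look ideal when q is almost zero.

Under hydrogen, that is what happens. In air, loss is less complete and q remains usable. Hydrogen may increase k by reducing HycF and weakening its attraction to FdhF, but this is conjecture. Protecting cofactors and protecting contacts are thus separate goals, and the question dictates which takes priority.

To obtain the sample, lyse 10–20 g of cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. For amine-reactive crosslinkers, substitute HEPES and recheck retention. Centrifuge for 15 minutes at 4,000g, then pellet membranes for one hour at 100,000g. Dissolve them in 0.5% LMNG for one hour and maintain 0.005% from then on. Bind and wash on nickel in 50 mM imidazole, expecting ten-histidine-tagged protein at around 70–300 mM. Omit imidazole for gel filtration and select the earlier major species, which still has HycC and HycD.

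Next, estimate q from band intensities I and subunit masses M:

q ≈ (I_FdhF / M_FdhF) ÷ (I_HycE / M_HycE).

Verify the 80 kDa band by mass spectrometry, pool where it co-elutes, and determine the yield before scaling up.

Expect contacts with HycB and HycF, and attribute them to the air-exposed state. Hydrogen uptake will be some 20 times lower, and the [NiFe] region and membrane junction may be unreliable. Supporting evidence is slim, so check q under both atmospheres with a divided batch.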